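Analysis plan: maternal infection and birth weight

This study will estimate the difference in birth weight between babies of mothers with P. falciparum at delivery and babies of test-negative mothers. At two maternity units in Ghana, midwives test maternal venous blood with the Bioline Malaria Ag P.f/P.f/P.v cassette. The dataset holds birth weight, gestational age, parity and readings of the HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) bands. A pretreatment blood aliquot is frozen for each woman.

Falciparum exposure will be defined by a T1 band or by PCR confirmation. Women with only a T2 band will form a separate category, malaria of unresolved species, and will enter neither comparison group until typed. Accepting either falciparum-labelled band would risk mixing species in the exposed group, because P. malariae and P. ovale occur locally and both appear commonly to produce an isolated T2. Band intensity will play no part in classification.

Aliquots from unresolved women will undergo PCR for falciparum, vivax, malariae and ovale. Women will join the exposed group only if falciparum is found. If any remain untyped, the main estimate will omit them and a sensitivity analysis will include them. All will count as positive for any malaria.

Treatment will follow national pregnancy guidelines, cover falciparum and begin without waiting for PCR. Ovale findings will be referred for clinical advice on preventing relapse.

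Reports of this cross-reaction are inconsistent, and it may be weaker in women with few parasites. We will therefore cross-tabulate bands against PCR results, including a sample of other patterns, and report T2 reactivity for each species.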